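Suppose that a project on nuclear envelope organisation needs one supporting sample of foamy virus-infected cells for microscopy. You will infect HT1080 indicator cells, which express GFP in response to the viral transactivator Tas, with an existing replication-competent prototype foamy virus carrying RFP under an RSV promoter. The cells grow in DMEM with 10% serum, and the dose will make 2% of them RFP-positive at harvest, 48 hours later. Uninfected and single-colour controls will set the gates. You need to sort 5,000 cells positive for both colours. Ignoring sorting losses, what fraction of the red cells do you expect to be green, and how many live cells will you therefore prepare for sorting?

If every red cell were green, 5,000 divided by 0.02 would give 250,000 live cells. That expectation comes from using indicator lines to titrate virus, where infection is detected through Tas and every counted infection is therefore Tas-positive. It transfers to this experiment only if RFP expression also implies Tas activity.

Here RFP has its own RSV promoter, which works without Tas. A provirus can thus make a cell red while its foamy virus promoters remain quiet. Green fluorescence requires the weak basal activity of the internal promoter to produce enough Tas to start positive feedback. Prototype foamy virus also generates genomes lacking functional tas through reverse transcription of spliced RNA, and these could still express RFP. Replication competence of the stock does not ensure that each provirus is active.

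Coinfection could supply the missing Tas, but should be uncommon with only 2% of cells red. GFP maturation is fast relative to 48 hours, so it matters mainly for recent secondary infections. Spectral spillover is covered by the single-colour controls. The surviving concern is a substantial population of red cells with silent or defective tas.

The stated facts do not fix its size. A working guess is that about a third of red cells will be green, which would require 5,000 divided by (0.02 × 1/3), or 750,000 cells. Because that guess could be out severalfold and HT1080 cells are cheap to grow, it is sensible to allow for a fraction as low as one in ten.

Preparing only 250,000 carries a serious risk of falling short. Plan on roughly a third being green, prepare 2.5 million live cells, and stop sorting at 5,000 double positives.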